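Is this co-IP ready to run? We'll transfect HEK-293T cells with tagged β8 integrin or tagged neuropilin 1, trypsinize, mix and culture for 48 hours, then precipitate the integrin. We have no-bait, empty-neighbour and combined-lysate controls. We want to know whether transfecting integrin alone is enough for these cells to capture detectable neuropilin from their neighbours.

**Best answer:** People will worry about trypsin damage, but two days allows surface proteins to be replaced.

Your design does strip an assembly to its minimum, which can hide binding that needs nearby help. Clipping the tips from an antitrypsin variant's sugar chains similarly erases an inner sugar's benefit to enzyme binding, probably because it works through those tips. In your system, β8 needs neuropilin added to its own cell to capture a neighbour's detectably.

That misleads only if a blank is taken to mean that the proteins never associate across cells. You are asking whether integrin alone is enough, and if it needs help, "no" is the correct answer.

So run it as written. Mix about 24 hours after transfection, check both inputs, compare neuropilin per recovered bait with your controls, and report the answer for integrin-only cells.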